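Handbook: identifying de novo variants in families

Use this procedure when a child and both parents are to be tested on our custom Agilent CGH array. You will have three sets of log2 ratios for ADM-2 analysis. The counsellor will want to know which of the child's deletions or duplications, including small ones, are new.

1. Call all three samples at threshold 6. Using 8 loses roughly half the true calls, mostly short ones, although that estimate includes unvalidated database matches. A missed parental call makes an inherited variant look new.
2. Filter on probe amplitude, because long, shallow artifacts can pass either threshold.
3. Inspect every profile, especially parental probes beneath the child's variants, since both caller and filter can miss real changes.
4. False calls can survive inspection, so test all three people independently, for example by qPCR, before reporting a variant as de novo.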